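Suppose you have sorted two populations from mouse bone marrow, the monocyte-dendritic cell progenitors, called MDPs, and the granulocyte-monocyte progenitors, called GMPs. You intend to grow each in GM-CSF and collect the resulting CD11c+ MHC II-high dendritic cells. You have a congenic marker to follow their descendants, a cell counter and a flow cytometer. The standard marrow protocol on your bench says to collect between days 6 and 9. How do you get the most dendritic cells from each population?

Let the starting progenitor decide the harvest day. Dendritic cells, or DCs, from MDPs peak by about day 7. Those from GMPs peak after the second week, which makes the standard protocol one to two weeks too early. GMPs appear to travel through Ly6C+ GMPs, monocyte progenitors and MHC II-intermediate precursors. The delay seems intrinsic, and seeding more cells will not shorten it.

First, set up for 21 days. Put 500–1,000 progenitors and 50,000 congenically distinct marrow filler cells in each well of a 48- or 24-well plate.

Second, replace half the medium with fresh GM-CSF medium every three to four days. Keep feeding GMP wells that show few DCs at one week, because that is expected.

Third, plan the MDP harvest around day 7 and the GMP harvest around days 16–21. If you can, count replicate wells beforehand on days 7, 14, 17 and 21. Multiply live cells by the donor fraction, then by the DC fraction among donor cells. Pick the highest number, since a shrinking culture can show a rising percentage.

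Fourth, gather floating and loosely attached cells by gentle pipetting, leaving adherent macrophages on the plastic.

Fifth, sort live, donor-marked, CD11c+ MHC II-high cells. Exclude macrophage-like cells and the MHC II-intermediate precursors, which can also carry CD32b.

Finally, stain for CD32b, having checked that your CD16/32 blocking antibody does not hide it. Late GMP-derived DCs should be mostly positive and early MDP-derived DCs mostly negative. However, MDP-derived DCs acquire it by day 21, so it cannot establish ancestry. Remember too that comparing the lineages at their separate peaks confounds origin with culture age.

These timings come from one laboratory using conditioned medium, so measure the peak in yours. Do not assume they carry over to FLT3 ligand, added IL-4 or human cells.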